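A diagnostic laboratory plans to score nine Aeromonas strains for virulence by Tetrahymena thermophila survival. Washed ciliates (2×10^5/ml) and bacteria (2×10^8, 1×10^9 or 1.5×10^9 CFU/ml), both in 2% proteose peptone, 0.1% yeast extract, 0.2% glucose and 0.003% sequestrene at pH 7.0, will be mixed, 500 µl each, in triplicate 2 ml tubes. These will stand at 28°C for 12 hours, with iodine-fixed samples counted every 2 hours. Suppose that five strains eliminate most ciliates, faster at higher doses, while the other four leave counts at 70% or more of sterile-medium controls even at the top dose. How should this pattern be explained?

Tetrahymena grazes on bacteria, and the mixtures supply about 1,000 to 7,500 bacteria per ciliate. Harmless strains serve as food, whereas strains that resist digestion or release cytotoxic products kill the grazer, and do so faster at higher doses.

Dense growth could also shift the pH, but it would have to move outside roughly pH 5 to 8.5 to kill these tolerant ciliates. The medium starts at 7.0, contains only about 11 mM glucose to ferment, and is partly buffered by 2% peptone, so a lethal shift is unlikely. Moreover, four strains spare most ciliates even at the top dose in the same medium, which argues against crowding or ordinary bacterial metabolism as the cause of death.

The pattern is best explained by real strain differences in virulence towards Tetrahymena. The five strains causing dose-dependent killing should be scored as virulent in this assay, and the four leaving at least 70% of control counts as weakly virulent or avirulent.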